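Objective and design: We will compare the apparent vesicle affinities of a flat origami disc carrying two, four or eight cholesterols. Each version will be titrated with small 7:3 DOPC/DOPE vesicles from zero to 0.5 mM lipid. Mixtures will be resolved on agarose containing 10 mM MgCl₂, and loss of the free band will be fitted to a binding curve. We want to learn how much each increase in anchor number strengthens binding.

Validation before fitting: Magnesium can hold unmodified origami on these vesicles, so band loss need not reflect cholesterol. We will therefore run anchor-free discs with zero and 0.5 mM lipid in the planned buffer, with no added NaCl, and in a fully Mg²⁺-free assay.

For that assay, discs will be exchanged on 100 kDa filters into 50 mM HEPES, 500 mM NaCl, pH 7.6, which will also be the vesicle buffer. Gels will be 1.5% agarose in magnesium-free 0.5× TAE, run in ice water for 1.5 hours at 65 V.

Is removing magnesium certain to work? No, it is not. It can eliminate the adsorption while leaving origami intact, but the support is only qualitative, outcomes vary among labs, and our disc might unfold. We will require intact shapes by AFM, one sharp lipid-free band and an unshifted control.

Decision rule: If the control is unshifted with Mg²⁺, we will retain that buffer. If it shifts in both, we will suspend fitting and investigate. If it shifts only with Mg²⁺, we will fit the validated Mg²⁺-free titrations.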